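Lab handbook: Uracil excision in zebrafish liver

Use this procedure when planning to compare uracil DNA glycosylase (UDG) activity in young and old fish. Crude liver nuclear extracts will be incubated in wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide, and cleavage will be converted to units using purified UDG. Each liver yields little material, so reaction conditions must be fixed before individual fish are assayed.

1. Pool spare extract from both age groups for a setup plate. A good standard curve cannot validate the samples. In this format, HepG2 nuclear extract reads as nearly inactive despite containing plenty of working enzyme, while purified UDG performs normally. Fish liver may or may not share that behaviour.

2. Prepare loads running from below 0.5 µg to the most you would use, for example 0.25, 0.5, 1, 2, 4 and 8 µg per well. A series reveals what a single load hides. With HepG2, cleavage drops as protein rises past roughly 0.5 µg.

3. Run every load both in plain buffer and with 1 µg/ml herring sperm DNA, present from the beginning of the incubation. This is the essential step. At this coating, that dose of competitor greatly increases the activity measured in HepG2 extract. Do not substitute dilution, since even small loads of that extract give poor, variable cleavage on their own.

4. Put purified UDG standards on the same plate in both buffers. This dose does not inhibit the pure enzyme, so the curves should coincide. If they separate, check the reagents before continuing.

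5. Include wells coated with uracil-free oligonucleotide for each condition. Subtract their cleavage from that in the uracil wells, so that general nuclease activity is not counted as repair.

6. Plot corrected activity against protein and find the range in which doubling the load doubles the activity. With competitor, this extends to at least 4 µg for HepG2 and 10 µg for peripheral blood mononuclear cells, but use the liver plot to set your own limit.

7. Fix the conditions. If herring sperm DNA increases uracil-specific cleavage and leaves the standards in place, add it to all sample, standard and control wells. Assay young and old fish at one common load within the proportional range.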